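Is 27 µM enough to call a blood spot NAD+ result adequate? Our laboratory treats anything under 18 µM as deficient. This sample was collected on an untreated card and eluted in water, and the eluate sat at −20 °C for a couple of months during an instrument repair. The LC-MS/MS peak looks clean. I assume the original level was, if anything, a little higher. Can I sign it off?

No, because that reading is not a lower bound. Although cards lose NAD+, their water eluates can gain it while frozen, often doubling. For illustration, a true 15 µM with 70% retained and recovered, followed by a 2.6-fold rise, reads about 27 µM.

Nothing added afterwards repairs this. Request new blood, or re-extract a spare spot with validated storage. Prevent the gain by using guanidinium-coated cards or adding acetonitrile to 67% before freezing. Its time course is not established, so compare fresh and stored aliquots over your own delay.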